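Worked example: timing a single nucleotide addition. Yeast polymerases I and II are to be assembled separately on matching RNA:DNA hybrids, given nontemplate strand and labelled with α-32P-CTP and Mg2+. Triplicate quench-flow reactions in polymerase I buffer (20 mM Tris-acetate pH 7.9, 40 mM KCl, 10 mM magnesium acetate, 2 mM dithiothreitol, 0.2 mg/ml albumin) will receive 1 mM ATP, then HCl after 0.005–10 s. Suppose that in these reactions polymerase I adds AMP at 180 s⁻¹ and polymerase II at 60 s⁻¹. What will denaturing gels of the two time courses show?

Both gels should show the labelled starting RNA giving way to a band one nucleotide longer, with the change occurring earlier for polymerase I. Treating addition as a single first-order step, the fraction of active complexes extended at time t is 1 − exp(−kt). The half-times are therefore about 3.9 ms for polymerase I and 12 ms for polymerase II.

One might wonder whether using polymerase I buffer tilts the comparison. Salt, pH and magnesium do affect polymerase rates, but pH 7.9, modest potassium and 10 mM magnesium are ordinary conditions for polymerase II as well. More decisively, the stated rates are those in this very buffer, so any effect it has is already included. A different buffer might shift the numbers, but that has no bearing on these gels.

The prediction stands. At the first point, 5 ms, about 59% of active polymerase I complexes will have extended their RNA, against 26% for polymerase II. At 10 ms the figures will be about 83% and 45%, and at 20 ms about 97% and 70%. Polymerase II will reach 95% at 50 ms, and by 100 ms addition will be essentially complete for both.

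The difference will thus be visible in the earliest lanes, where the extended band builds up three times as fast for polymerase I and is already past halfway at the first quench.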